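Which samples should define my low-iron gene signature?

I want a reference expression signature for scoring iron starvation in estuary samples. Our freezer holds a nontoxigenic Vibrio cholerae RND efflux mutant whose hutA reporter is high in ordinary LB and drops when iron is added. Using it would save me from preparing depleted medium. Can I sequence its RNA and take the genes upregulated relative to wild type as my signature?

You would probably end up scoring envelope stress. Such mutants overexpress hutA in LB because CpxR is active, without a general rise in Fur targets. Your iron response proves little, because Cpx also subsides when iron is supplied or siderophore production is removed.

Before sequencing, compare hutA, irgA, tonB1 and vibF between mutant and wild type, with cpxR intact and deleted. Reject the mutant as a reference unless several remain elevated without CpxR. Otherwise, build the signature from efflux-proficient cells in depleted medium, keeping genes whose induction survives cpxR deletion.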